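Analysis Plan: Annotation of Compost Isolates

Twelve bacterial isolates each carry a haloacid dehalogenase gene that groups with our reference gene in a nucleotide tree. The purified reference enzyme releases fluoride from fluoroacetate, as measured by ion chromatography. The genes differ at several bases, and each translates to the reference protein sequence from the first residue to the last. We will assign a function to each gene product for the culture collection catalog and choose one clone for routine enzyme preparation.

We will transfer the reference annotation to all twelve products. Inferring defluorination from a shared clade or similar pocket becomes unreliable when homologs differ elsewhere in the protein, particularly at the C-terminus. Such candidates are better ranked by a classifier trained on complete sequences with assay labels. Here every substitution is synonymous, so the proteins, including their tails, are the enzyme already characterized, and no predictive model is needed. We will record each as a defluorinase by sequence identity, take the most convenient clone, and run the standard activity check on the preparation.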